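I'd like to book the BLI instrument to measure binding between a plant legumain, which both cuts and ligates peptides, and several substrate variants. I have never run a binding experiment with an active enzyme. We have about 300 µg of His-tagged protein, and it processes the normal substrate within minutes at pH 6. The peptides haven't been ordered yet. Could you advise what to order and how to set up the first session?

I would put biotinylated peptides on streptavidin sensors and use inactivated enzyme in solution. Active legumain would cut and possibly ligate them during the run, so the curves would not report simple binding.

Order 1 to 2 mg of each variant at 95% purity or better, with an N-terminal biotin, a PEG spacer and an amidated C-terminus. Include the normal substrate, a negative control with alanine replacing the P1 Asn or Asp, and untagged versions for competition and cleavage assays. Avoid other Asn and Asp residues where possible.

Before booking, block the catalytic cysteine in a small aliquot of activated enzyme. Remove reductant, try 1 mM MMTS for 30 minutes, desalt and confirm by LC-MS that substrate survives for the length of a session. Keep reductants out afterward, since they reverse the block. Even this small adduct can weaken binding, but peptide inhibitors would fill the groove entirely. A catalytic cysteine mutant is an alternative, although it cannot autoactivate, so its cap would need removing by active enzyme.

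Book half a day for just the normal substrate and negative control. Use 25 °C and your pH 6 buffer with 150 mM NaCl and 0.02% Tween 20. Soak the sensors for ten minutes, load lightly with about 50 nM peptide and quench with biocytin. Start with a 60 second baseline, 180 second association and 300 second dissociation. Run five threefold enzyme dilutions from 5 µM, with a loaded sensor in buffer and peptide-free sensors in enzyme as references. At 200 µL per well, that takes about 60 µg of a 40 kDa protein, and you can reuse the wells for the control.

Binding may well be weak and fast, so fit the plateau responses, trusting the Kd only if they approach saturation. If you see little signal, save your protein and compare the variants by HPLC or LC-MS time courses with active enzyme. These give processing efficiency rather than affinity, but need only micrograms and distinguish cutting from ligation.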